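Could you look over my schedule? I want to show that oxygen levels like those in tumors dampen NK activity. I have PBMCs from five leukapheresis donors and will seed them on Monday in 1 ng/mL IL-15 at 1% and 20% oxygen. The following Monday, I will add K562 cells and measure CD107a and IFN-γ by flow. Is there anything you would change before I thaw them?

Waiting a week seems likely to strengthen suppression, but it can hide it. Your normoxic cells will divide and apparently lose cytokine output, so expect higher IFN-γ in hypoxia by then, with CD107a about equal.

Move the challenge to Thursday, day 3, when both should be suppressed. Keep the PBMCs whole, since enrichment largely removes this difference, and challenge for five hours at each culture's oxygen level. Use the second Monday to measure target death, because killing stays impaired. This timing rests on limited evidence, so try both days in a few donors first.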